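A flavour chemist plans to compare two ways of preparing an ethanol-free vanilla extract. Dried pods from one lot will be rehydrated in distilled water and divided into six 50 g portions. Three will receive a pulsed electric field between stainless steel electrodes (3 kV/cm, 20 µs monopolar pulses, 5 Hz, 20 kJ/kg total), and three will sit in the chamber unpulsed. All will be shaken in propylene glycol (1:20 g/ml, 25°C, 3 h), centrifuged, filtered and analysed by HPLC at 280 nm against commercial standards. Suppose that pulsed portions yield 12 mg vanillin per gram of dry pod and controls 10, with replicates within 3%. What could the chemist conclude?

My first question is what differs between the two sets of portions. They share a lot, a rehydration, time in the chamber and an extraction, so a gap of 2 mg/g, against scatter of about 0.3 mg/g, belongs to something the pulsing does.

Could that simply be heat? For wet plant material, 20 kJ/kg gives a rise of roughly 5 to 6°C at most. That is brief, and it almost vanishes when the pods enter twenty volumes of glycol at 25°C. To gain 20% through faster diffusion, I would expect to need a warmer extraction for much of the three hours, so bulk heating is an unlikely explanation.

Could the electrodes distort the measurement? Monopolar pulses on stainless steel can release some iron and shift the local pH. However, the gain amounts to tens of milligrams of vanillin per portion, and an interfering product would have to supply equivalent absorbance at the same retention time. Oxidation or iron binding would more likely lower the vanillin peak, so I can set that aside too.

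I am more careful about naming the mechanism. Curing and drying already damage cell membranes extensively, and rehydration does not restore them, so I would not assume that the gain comes from electroporation. Improved wetting or access through the tissue could also contribute. That limits the explanation, but the comparison of the two preparations holds either way, because vanillin was measured directly.

I would conclude that this pulsed treatment recovers about 20% more vanillin from this lot in a three-hour propylene glycol extraction at 25°C, making it the better preparation for vanillin yield under those conditions. The result leaves open whether pulsing speeds extraction or raises the final recoverable amount, and whether the extract tastes better.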